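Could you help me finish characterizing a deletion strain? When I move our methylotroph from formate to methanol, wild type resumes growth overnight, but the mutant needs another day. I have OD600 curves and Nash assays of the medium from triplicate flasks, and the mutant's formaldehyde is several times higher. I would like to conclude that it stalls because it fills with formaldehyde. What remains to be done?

You still need to look inside the cells. A strain that loses metabolites too easily can produce those same curves while holding a normal amount of formaldehyde and remaining fully viable.

Repeat the switch with both strains at an OD600 near 0.2 to get workable pellets. Every two to three hours, record density, plate for survivors, and spin 5 mL at 16,000 × g. Draw off and save all the liquid. Resuspend in a small, known volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. Bead-beat for five one-minute rounds, icing for two minutes after each, and clarify.

Incubate 50 µL lysate with 50 µL of 34 mM Purpald in NaOH for 20 minutes. Add a fixed volume of 33 mM sodium periodate and read at 550 nm against fresh 0.1–100 µM standards. Internal concentration equals lysate concentration × resuspension volume ÷ total cell volume.

A peak above wild type's, accompanied by cell death, supports your conclusion. Normal contents and survival, with extra formate outside, suggest carbon loss. Either interpretation remains correlative.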